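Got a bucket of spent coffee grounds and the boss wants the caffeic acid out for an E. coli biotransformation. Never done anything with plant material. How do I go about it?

I'd use a mild alkaline hydrolysis, then acidify and extract with ethyl acetate, because most of the caffeic acid is bound up as chlorogenic acids. Expect roughly a milligram per gram of dry grounds, with wide variation, and try 50 g first.

1. Dry the grounds at 50 to 60 °C today, or freeze them, as they mold quickly.
2. Stir 50 g dry grounds with 250 mL hexane or heptane in a hood to remove oil. Filter, repeat and air dry.
3. Stir in 500 mL of 1 to 2 M NaOH with 1% ascorbic acid and 10 mM EDTA for 30 to 60 minutes at 30 to 40 °C, ideally under nitrogen. Don't skip the additives, because caffeic acid oxidizes rapidly in base.
4. Chill, slowly acidify to pH 2 with 6 M HCl, and centrifuge, since the slurry clogs filters. Wear goggles and expect heat.
5. Extract the supernatant three times with half a volume of ethyl acetate. Wash the pooled extracts with brine, dry over sodium sulfate and evaporate at 40 °C or below.
6. Dissolve in a little DMSO, quantify by HPLC at about 325 nm against a standard, and freeze in the dark. Leftover chlorogenic acid means the hydrolysis needs longer.

Start the biotransformation at 1 to 2 mM, with DMSO at 1% or less. Run pure caffeic acid alongside, since the extract also contains caffeine and other phenolics. If only the extract fails, clean it up on a C18 cartridge.

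For the whole bucket, it's easier to extract with 70% ethanol (10 mL/g, 60 °C, one hour), evaporate the ethanol and hydrolyze the concentrate, though you'll miss the material bound to the solids. Chlorogenate esterase is a gentler option for that concentrate if oxidation ruins your yield. If the project doesn't depend on using coffee waste, buying caffeic acid will be much cheaper.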